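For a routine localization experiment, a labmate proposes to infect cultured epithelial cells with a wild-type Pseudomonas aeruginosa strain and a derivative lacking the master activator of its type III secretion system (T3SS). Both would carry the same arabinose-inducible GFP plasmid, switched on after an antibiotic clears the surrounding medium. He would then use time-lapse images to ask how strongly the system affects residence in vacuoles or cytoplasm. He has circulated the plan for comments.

The weak point is the wild type's label. In strain PAO1, arabinose acting with pBAD-GFP lowers effector secretion in broth. In corneal epithelial cells, fewer bacteria show cytoplasmic spread with that label than with a T3SS-promoter GFP reporter. Since the activator mutant remains in vacuoles, the odds are that sharing the label hides part of the difference. Host killing is similar with both labels and will not expose this. With his own strain, plasmid and cells, he should treat the effect as something to expect and test.

If he wants to keep one label, he should check it as follows.

1. Prepare wild type with no plasmid, with the reporter, and with the inducible plasmid.
2. Grow each with and without arabinose for 5 hours at 37°C in tryptic soy broth containing 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA.
3. Run the supernatant proteins on a gel, normalizing to culture density.
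4. Score spread in matching infections with a single GFP-independent stain that distinguishes intracellular from extracellular bacteria. GFP cannot settle this, because the reporter omits T3SS-off bacteria and might thereby inflate apparent spread.

If induction preserves both secretion and spread, his shared label is reasonable. If either falls, wild type should carry the reporter, with conclusions restricted to T3SS-expressing bacteria. The mutant cannot activate the reporter and can keep its plasmid. A lower arabinose dose or another construct would need to pass the same check.

For imaging, he can infect at a multiplicity of 10, move to 200 µg/mL amikacin and 0.8 µg/mL propidium iodide at 3 hours, and bring wells needing induction to 1% arabinose at 3.5 to 3.75 hours. He should image hourly from 4 to 20 hours and score only invaded cells.

Unless the check clears the shared label, he should use the reporter in wild type and induce the mutant alone.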